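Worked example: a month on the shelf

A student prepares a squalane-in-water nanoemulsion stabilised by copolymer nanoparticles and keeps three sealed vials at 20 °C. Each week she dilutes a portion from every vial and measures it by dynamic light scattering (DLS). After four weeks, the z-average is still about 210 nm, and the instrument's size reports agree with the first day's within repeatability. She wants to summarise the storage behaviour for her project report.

Begin by considering the oil. With a slightly water-soluble oil, such as n-dodecane, molecules pass through the water from smaller droplets to larger ones. Over weeks, this Ostwald ripening can broaden the distribution while scarcely moving the z-average. Such emulsions call for a technique that separates droplets by size, such as analytical centrifugation.

Here the oil is squalane. Its solubility in water is so low that ripening should be negligible over a month at room temperature, which is why it serves as a control in ripening experiments. The student can therefore read her DLS results in the ordinary way.

She should calculate the mean and standard deviation of the three z-averages at each time, plot them against storage time and list the polydispersities alongside as usual. Her report can state: "No change in droplet size was detected by DLS over four weeks at 20 °C." That conclusion applies to the duration and temperature tested, and it needs no additional sizing technique.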